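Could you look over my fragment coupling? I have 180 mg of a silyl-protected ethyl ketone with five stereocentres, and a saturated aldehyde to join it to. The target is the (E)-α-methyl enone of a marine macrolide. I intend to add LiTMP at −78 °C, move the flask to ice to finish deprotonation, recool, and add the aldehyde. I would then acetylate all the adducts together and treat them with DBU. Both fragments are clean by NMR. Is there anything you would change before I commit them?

Leave out the ice bath. It seems harmless because elimination removes both new stereocentres, but DBU cannot be trusted to turn every adduct into E. Complex ethyl ketones enolized above −30 °C can end up at about 3:1 E/Z, even after recooling. Warming may alter which diastereomers form, although that explanation is unproven.

Add LiTMP (2 equivalents) to the ketone in THF (0.05 M) at −78 °C and stir for 30 minutes. Using an internal probe, warm only to −50 °C for 20 minutes, which should give full conversion and excellent E selectivity. Return to −78 °C, add aldehyde (1.5 equivalents), and quench with bicarbonate after 2 hours. Chromatograph and pool the adducts.

Acetylate in THF with acetic anhydride (4 equivalents) and DMAP (5 equivalents) for 30 minutes at 0 °C. Eliminate with DBU (35 equivalents) in THF overnight at room temperature. Follow each reaction with pH 7 buffer and purification. Expect roughly 60–65% overall.

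The evidence covers few ketones, so take a small portion through elimination first and integrate the crude β-vinyl NMR signals.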